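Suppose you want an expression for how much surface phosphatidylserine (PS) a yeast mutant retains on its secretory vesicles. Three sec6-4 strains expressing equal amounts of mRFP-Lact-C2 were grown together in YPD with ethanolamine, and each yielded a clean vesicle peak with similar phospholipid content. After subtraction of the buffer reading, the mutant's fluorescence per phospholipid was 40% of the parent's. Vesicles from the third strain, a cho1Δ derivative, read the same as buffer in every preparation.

Begin with the sources of the light. Some probe is bound to exposed PS, and some may accompany the vesicles regardless of PS. Assuming a linear response, fluorescence per phospholipid is F = kP + B, where P is exposed PS, k is a constant and B is the PS-independent contribution.

Dividing one strain by another gives (kP_mutant + B) / (kP_parent + B). Any positive B pulls this quotient toward one and hides part of a loss. That becomes serious when B is large, as it can be after growth in synthetic medium. One then measures B on PS-free vesicles from the same medium and subtracts it from both readings.

Here the cho1Δ strain, which cannot make PS, expressed the probe and yielded vesicles, yet gave nothing above buffer. B is therefore effectively zero, and k cancels:

F_mutant / F_parent = P_mutant / P_parent = 0.40.

The ordinary ratio is the right estimate. Report that the mutant retains about 40% of normal PS exposure, with the uncertainty calculated across independent preparations.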